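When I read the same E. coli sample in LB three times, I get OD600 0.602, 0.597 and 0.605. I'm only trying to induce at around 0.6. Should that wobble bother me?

No, that's normal, so go ahead and induce. Your readings average 0.601 and span only 0.008, or about 1%, which is what you'd expect from instrument noise, cuvette positioning and cells moving through the beam. E. coli doubling every 30 minutes changes by that much in under a minute, and most expression protocols work well anywhere from about 0.5 to 0.8.

One reading is enough in future. A few habits matter more than the third decimal place:

- Swirl the flask before sampling and read promptly, using LB as the blank.
- Use the same spectrophotometer each time, since different instruments can give noticeably different ODs for the same culture.
- If you're cooling the culture for overnight expression, start at about 0.4 to 0.5, because it will keep growing as it cools.

Before adding the inducer, spin down 1 mL and freeze the pellet so you have an uninduced control for your gel.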